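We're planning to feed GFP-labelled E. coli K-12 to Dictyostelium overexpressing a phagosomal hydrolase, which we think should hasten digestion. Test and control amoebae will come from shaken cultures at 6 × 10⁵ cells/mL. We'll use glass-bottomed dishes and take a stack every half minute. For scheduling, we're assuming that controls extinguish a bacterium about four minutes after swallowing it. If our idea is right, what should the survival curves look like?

Quite possibly they will look alike. Your design asks a treatment to improve on a baseline that you expect to be very quick. Whenever a measurement starts near its lower limit, real gains are squeezed into a range little wider than the scoring error.

If four minutes is right, the control's whole performance occupies eight stacks. A 20% saving would be under two stacks, with uncertainty in both the engulfment and the disappearance times. You might read overlapping curves as evidence against a perfectly good hypothesis.

With Klebsiella as prey, the solution is to slow the control beforehand. Sparse Dictyostelium destroys it in 3–5 minutes, whereas cells grown to 2–5 × 10⁶/mL give a half-life around 17 minutes with no obvious uptake defect. That is an empirical finding with one bacterial strain, so I can only suspect that it applies to E. coli.

To find out, time your controls on K-12 after harvest at 0.7, 2, 3.5 and 5 × 10⁶/mL. If they prove slow already, keep your plan. Otherwise, look for the lowest density giving a median of 15–20 minutes with movement and feeding intact. If one qualifies, commit to it before examining the overexpressor, and harvest both lines at that same density.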